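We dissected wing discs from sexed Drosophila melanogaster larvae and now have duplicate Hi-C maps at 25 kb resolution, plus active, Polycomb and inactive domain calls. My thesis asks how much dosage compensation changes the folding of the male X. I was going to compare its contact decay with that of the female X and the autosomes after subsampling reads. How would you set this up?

Give pairing its own control. The male X lacks a partner, and simulated unpairing flattens decay even with chromatin states fixed, probably by increasing flexibility. Neither subsampling nor discarding inter-homolog reads reproduces that refolding.

First, match cis coverage, balance chromosomes individually without the first two diagonals, and fit log median contact against log separation over 50–375 kb. Expect the male X slope to be roughly 0.1 less negative, with pairing and activity probably both contributing.

Next, simulate self-avoiding, state-labelled chains with 10 kb, 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density. Start homologs together, tethering about 100% of active, 75% of Polycomb and 50% of other beads. Then rerun with them apart and untethered, altering nothing else. Count contacts within 160 nm across a few hundred trajectories and fit as before.

Finally, split both sets of curves by state. Active chromatin decays slowly even when paired, whereas a shift that includes inactive domains fits unpairing. Treat the division as provisional, since it depends on one model.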